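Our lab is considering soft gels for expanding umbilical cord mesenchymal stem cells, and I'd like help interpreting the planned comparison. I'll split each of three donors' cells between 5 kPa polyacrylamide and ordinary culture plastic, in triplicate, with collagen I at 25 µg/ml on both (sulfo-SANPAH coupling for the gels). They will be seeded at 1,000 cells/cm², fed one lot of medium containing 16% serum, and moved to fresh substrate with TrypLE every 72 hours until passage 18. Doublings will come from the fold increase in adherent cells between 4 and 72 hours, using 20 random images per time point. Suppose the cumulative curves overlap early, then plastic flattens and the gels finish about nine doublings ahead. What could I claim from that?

Your readout responds to the number of attached, recognisable cells, so it measures division minus death and detachment. Starting at four hours removes differences in initial plating efficiency, but cells that attach late or are hard to see while rounded on gels could inflate the fold increase. Nine doublings over 18 passages would need about a 30% undercount at every gel baseline. That would separate the curves from the start, whereas yours overlap early. An error appearing only later would have to be larger still, and would not explain why plastic flattens. If the gels offered no growth advantage, both curves should flatten together.

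Cells lost at each transfer never enter your calculation, so cumulative doublings could overstate the harvest you would actually obtain. That matters for production planning, but it does not undo the growth measured within each passage.

The surfaces also differ in collagen attachment, serum protein adsorption and permeability, even with the same coating concentration. These differences could contribute appreciably, which limits attribution to stiffness but does not affect the choice between the two systems.

If the pattern holds across donors, you can claim that collagen-coated 5 kPa gels sustain net proliferation longer than collagen-coated plastic, giving about nine more doublings by passage 18. That is roughly 500-fold more theoretical expansion before transfer losses. It is consistent with delayed senescence, although claiming that, or preserved potency, would need senescence markers and functional assays. Attributing it specifically to softness would need a stiff polyacrylamide comparison.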